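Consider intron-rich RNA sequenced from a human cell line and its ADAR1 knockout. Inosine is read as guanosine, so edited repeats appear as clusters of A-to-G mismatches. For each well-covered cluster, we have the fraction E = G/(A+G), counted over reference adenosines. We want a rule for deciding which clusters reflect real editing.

Variants and technical errors contribute a background B. With total editing T, E(wild type) = B + T. Deleting ADAR1 gives E(single) = B + R, where R is what ADAR2 sustains alone. Because R, mostly intronic, can approach half of T, persistence cannot establish error.

Only deleting both enzymes isolates B. Therefore, sequence an ADAR1/ADAR2 double knockout, accept clusters with 1 − E(double)/E(wild type) ≥ 0.85, and reject unchanged ones. The single knockout supplies ADAR1 dependence, (T − R)/T. Findings on R differ between laboratories, so measure it as E(single) − E(double).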